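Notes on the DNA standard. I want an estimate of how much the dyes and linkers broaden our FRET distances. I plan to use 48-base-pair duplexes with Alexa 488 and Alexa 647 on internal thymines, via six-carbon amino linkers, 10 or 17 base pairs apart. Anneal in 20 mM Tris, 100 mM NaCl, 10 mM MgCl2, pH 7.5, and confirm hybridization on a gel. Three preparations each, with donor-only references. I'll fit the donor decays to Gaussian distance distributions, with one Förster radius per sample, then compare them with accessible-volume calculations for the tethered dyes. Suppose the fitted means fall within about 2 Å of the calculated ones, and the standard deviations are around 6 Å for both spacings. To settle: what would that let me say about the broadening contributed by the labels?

In this salt and magnesium, a 48-base-pair duplex stays paired and is nearly rigid over the labelled span. Each dye meanwhile tumbles and wanders on its tether, occasionally touching the DNA. It could lodge in a groove, invalidating the accessible-volume model if it spent much of its time there. Both dyes are negatively charged, however, and although magnesium screens their repulsion from DNA, predominantly mobile dyes remain likely. Agreement within 2 Å at two spacings with different helical phases also argues against dominant sticking. Transient contacts may add some orientational spread, which a single Förster radius converts into apparent distance spread, but that is still broadening caused by the labels.

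The DNA itself also bends, twists and stretches. A rough contribution of 2 Å, subtracted in quadrature from 6 Å, leaves about 5.7 Å, and even 3 Å leaves 5.2 Å. It would need to exceed 4 Å to supply half the variance, which is unlikely over these spans. Similar widths at both spacings support a source that does not grow with length.

During the few nanoseconds of donor excitation, the dyes also move enough to average some distances. The fitted width can therefore somewhat understate the instantaneous positional spread, while remaining the relevant width for lifetime measurements.

The results would support saying that the labels account for most of the observed broadening, contributing an apparent standard deviation of roughly 5 to 6 Å for the pair. This is an effective value for these dyes and linkers on DNA under these conditions, combining position and orientation, and it transfers only approximately to other attachment environments.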